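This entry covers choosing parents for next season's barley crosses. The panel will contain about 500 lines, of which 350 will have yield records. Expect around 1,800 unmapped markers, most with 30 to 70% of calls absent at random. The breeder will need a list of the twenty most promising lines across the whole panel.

Routine cleaning drops incomplete markers and rejects imputers with low masked-call R², which can weaken the predictions behind the parent list. Imputation beats mean filling by most when gaps are plentiful and recovery looks worst.

1. Retain markers up to about 70% missing, because this nearly always predicts better than a clean set of a couple of hundred.
2. Set yield records aside so that they cannot leak into the genotypes, and fill gaps with means to provide a starting point.
3. From least to most missing, model each marker's observed calls on the other markers with a 100-tree random forest regression. Fill gaps with the unrounded tree average, since rounding discards information.
4. Track sum((new − old)²)/sum(new²) after each pass. At its first rise, keep the previous matrix, because the updates have stopped shrinking. Otherwise end after ten passes.
5. Fit ridge regression for yield even if recovery is poor, since parent choice depends on predicted merit. Send the breeder the twenty highest-ranked lines.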